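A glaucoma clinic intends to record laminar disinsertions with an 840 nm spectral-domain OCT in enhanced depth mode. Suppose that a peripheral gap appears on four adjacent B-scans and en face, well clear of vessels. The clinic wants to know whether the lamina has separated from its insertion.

**1. What might an immediate diagnosis get wrong?**
It could count intact tissue as missing. In glaucoma, 1 µm swept-source OCT can show a false band across slices and en face. Spectral-domain involvement is unproven, but don't assume exemption.

**2. Where should the clinic start?**
Acquire polarization-diversity OCT with balanced reference powers. Locate the gap in |E1 + E2|², combining the complex channel signals, then inspect the polarization-independent |E1|² + |E2|².

**3. What gets recorded?**
Accept disinsertion only if the gap persists. If untested, name the device and record "suspected, birefringence artifact not excluded."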